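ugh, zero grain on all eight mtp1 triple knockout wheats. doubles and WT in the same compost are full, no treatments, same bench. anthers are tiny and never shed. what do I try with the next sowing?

Grow them with almost no zinc. Without MTP1, stem nodes stop holding zinc back, so even ordinary compost can poison the flowers. Both sexes fail, so wild-type pollen is unlikely to help, and halving soil zinc is not enough.

Sow from a plant fixed for two copies and heterozygous for the third, which is also how to maintain the line. Transmission can be poor, so screen at least 30 seeds per triple needed, aiming for four or more. Include an independent allele combination if possible, since a background mutation is the main alternative.

Genotype seedlings early, wash all compost off the roots to prevent zinc carryover, and transplant into equal volumes of sand and perlite beside wild-type siblings. Feed three times weekly until maturity with:

1. Zinc: 0.005 µM ZnSO₄, about a hundredth of normal.
2. Macronutrients: 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄ and 0.5 mM KH₂PO₄.
3. Other micronutrients: 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄.
4. Buffer: 2.5 mM MES, pH 5.8.

This should restore seed set, but it may vary with cultivar and the upper zinc limit is unknown, so keep a spare triple in compost for comparison.

Just before flowering, squash anthers in iodine and look for black, starch-filled pollen. Alexander's stain can mislead because partly filled, dead pollen also turns red. If anthers stay tiny or pollen starchless, compare anther zinc with controls before changing the feed. If nothing rescues them, section young anthers to find when development fails, and keep the line going through the fertile siblings.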